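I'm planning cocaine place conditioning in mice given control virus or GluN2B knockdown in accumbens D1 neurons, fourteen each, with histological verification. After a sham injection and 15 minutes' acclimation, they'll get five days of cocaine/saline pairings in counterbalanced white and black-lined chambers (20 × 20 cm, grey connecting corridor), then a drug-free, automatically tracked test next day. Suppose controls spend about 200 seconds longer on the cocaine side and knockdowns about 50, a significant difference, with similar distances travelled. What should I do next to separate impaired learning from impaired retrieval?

Mice often prefer a black chamber to a white one, but you have counterbalanced the pairings. That preference adds to cocaine-side time in half of each group and subtracts in the other half, so it mainly adds scatter and is a poor explanation for a 150-second gap. The deficit stands, and your next step is to vary when GluN2B is lost.

Condition intact mice, confirm their preference, and assign matched groups to knockdown or control. Inject the virus or induce the hairpin, allow roughly three weeks, and retest drug-free. Include a group knocked down before training and tested at the same delay, and verify comparable knockdown. If only pre-training knockdown reduces preference, GluN2B is needed for learning or consolidation. If post-training knockdown also does, it is needed for retrieval or maintenance.

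To separate those last two, use a doxycycline-regulated hairpin and retest after the protein recovers. Returning preference means that the memory survived and its retrieval or expression was blocked. Conversely, mice trained under knockdown that still lack preference after recovery probably never stored the association properly.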